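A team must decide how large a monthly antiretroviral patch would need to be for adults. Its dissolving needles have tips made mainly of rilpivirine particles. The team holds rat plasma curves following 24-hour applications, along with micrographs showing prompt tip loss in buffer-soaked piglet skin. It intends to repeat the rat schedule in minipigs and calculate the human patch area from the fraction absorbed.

**1. Which input could most distort the calculated area?**

The borrowed wear time could. Poorly soluble, drug-rich tips may need days to hydrate and detach in a living minipig, whose thick skin probably supplies less water than either earlier model. Tips still attached at 24 hours leave with the backing. Required area varies inversely with the fraction absorbed, so a twentyfold shortfall makes the patch look twenty times too large.

**2. What should the team do before calculating?**

It should compare 24, 48 and, say, 72 hours in live minipigs, inspecting and assaying the used patches. The right duration is the shortest tolerated one that leaves no tips, brings residual drug to a plateau and sustains plasma concentrations afterward.

**3. Which fraction belongs in the calculation?**

At that duration, use F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve. Then area = required absorbed dose / (F × load per cm²). This remains provisional, because supporting evidence is limited and human skin may release tips sooner.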